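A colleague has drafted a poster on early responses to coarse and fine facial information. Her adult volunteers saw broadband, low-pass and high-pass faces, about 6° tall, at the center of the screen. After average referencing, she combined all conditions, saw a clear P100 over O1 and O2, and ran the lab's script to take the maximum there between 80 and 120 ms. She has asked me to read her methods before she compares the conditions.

The electrode choice needs another look. With these stimuli, O1 and O2 can go negative for high-pass faces, just as Oz can. Her combined waveform cannot exclude this, because the other two conditions may dominate it. The script would still return a number, possibly from an endpoint or a rebound.

I would ask her to remeasure everything at PO7 and PO8, after drawing separate condition averages at all five sites and scalp maps at about 100 ms. Findings elsewhere conflict, so O1 and O2 might prove usable. The criterion is a positive-going peak in each condition, never the strongest effect.

Her window is also tight. A high-pass P100 can arrive near 140 ms, although neither its timing nor its size relative to the others is settled. She should begin with 60 to 140 ms and widen that for all conditions if any peak crowds the boundary.

She can then select each volunteer's highest local maximum by site and condition, flag absences, confirm that picks precede the N170, and run a repeated-measures analysis of spatial frequency and hemisphere.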